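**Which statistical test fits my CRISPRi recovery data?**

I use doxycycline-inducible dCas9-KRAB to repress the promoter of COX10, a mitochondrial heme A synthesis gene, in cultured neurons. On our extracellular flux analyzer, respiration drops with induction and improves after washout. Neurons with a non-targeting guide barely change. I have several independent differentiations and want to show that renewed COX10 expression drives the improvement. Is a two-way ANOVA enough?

Most people would test the guide × washout interaction, but two different causes predict it. Washout releases COX10 repression, and it also removes an inhibitor of mitochondrial ribosomes. If doxycycline mainly hurts neurons already short of COX10, only those neurons will benefit from its removal, even without any new protein.

You need a comparison in which drug exposure never changes. Put COX10 cDNA behind a constitutive promoter, making sure that the construct lacks your guide's target site. Find a vector dose that gives roughly endogenous protein levels. Once respiration has fallen, randomize wells within each differentiation to COX10 or empty vector, and **leave doxycycline on both**. Retain washout as a secondary arm, along with uninduced, drug-treated non-targeting and vector-treated healthy wells. Track protein, cell counts and respiration from baseline through early and late recovery.

If COX10 beats empty vector, your claim has support. If only washout works, suspect the drug, after checking transduction, excess expression and neuron death. The effect isn't seen consistently between labs, so see whether your doxycycline dose worsens neurons with constitutive COX10 repression.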